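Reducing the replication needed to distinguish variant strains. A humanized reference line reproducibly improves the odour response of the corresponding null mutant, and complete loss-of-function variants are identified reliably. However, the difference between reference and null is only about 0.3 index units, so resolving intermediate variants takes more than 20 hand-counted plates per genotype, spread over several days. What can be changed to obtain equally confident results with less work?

My best bet is to reduce day-to-day noise and automate the counting, after checking whether the window can be widened. Replication scales with the square of noise divided by effect, so increasing the gap from 0.3 to 0.45 roughly halves the plates needed.

1. Test reference and null across four or five odorant dilutions, and choose the best separation relative to scatter. Strong odour can mask partial defects.
2. Use synchronized, well-fed young adults, three consistent washes, and plates of equal age and dryness. Aim for 100 to 200 worms per plate, with azide at both spots.
3. Run reference and null in every session, randomize plate positions, and include day as a block in the analysis. Give the shared reference extra plates.
4. Photograph or scan plates and count in Fiji, validating against about 20 hand counts. Refrigerating finished plates lets you image them together.
5. Start with three plates on each of three days, then extend only ambiguous variants, using stopping rules set beforehand.

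Your existing data will show where to start. If genotypes rise and fall together across days, blocking will help most, whereas scatter within days points to handling or low worm numbers. If the window stays narrow, try another odorant sensed by the same neurons, or a tracked response such as turning rate.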